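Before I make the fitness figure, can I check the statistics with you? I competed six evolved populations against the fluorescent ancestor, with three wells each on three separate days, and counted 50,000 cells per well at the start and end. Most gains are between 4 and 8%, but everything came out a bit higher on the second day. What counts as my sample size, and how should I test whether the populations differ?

For comparing these populations, your sample size is three per population, one for each day. The wells are technical replicates, and the 50,000 cells only determine how precisely each well is measured. For the broader claim that evolution under these conditions raises fitness, it is six, the number of independently evolved populations.

Calculate fitness for each well from the change in the log ratio of evolved to ancestral cells, then average the three wells to get 18 values. Fit a two-way ANOVA with population and day, without an interaction. In R, that is aov(fitness ~ population + day), with both coded as factors. The population test has 5 and 10 degrees of freedom, and Tukey's test gives the pairwise comparisons. A mixed model on all 54 wells is useful if some are missing, provided it includes a random population-by-day term.

Keep the second day. A shift shared by all populations is common, and the day term absorbs it. Plot each population across days to check that the lines are roughly parallel. With only three days, you may not resolve differences of a percentage point or two, so a nonsignificant result doesn't establish equality. If those differences matter, add days rather than wells.

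For the overall gain, run a one-sample t test on the six population means against no change. If you competed the unlabelled ancestor against the fluorescent one, subtract that day's result first. If not, run that control, since a marker cost would inflate every gain, although it wouldn't affect the differences between populations.

In the figure, show each population's three daily means, with a different symbol for each day, alongside its mean and 95% confidence interval. Draw a line at ancestral fitness, and state in the legend that each point averages three wells.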